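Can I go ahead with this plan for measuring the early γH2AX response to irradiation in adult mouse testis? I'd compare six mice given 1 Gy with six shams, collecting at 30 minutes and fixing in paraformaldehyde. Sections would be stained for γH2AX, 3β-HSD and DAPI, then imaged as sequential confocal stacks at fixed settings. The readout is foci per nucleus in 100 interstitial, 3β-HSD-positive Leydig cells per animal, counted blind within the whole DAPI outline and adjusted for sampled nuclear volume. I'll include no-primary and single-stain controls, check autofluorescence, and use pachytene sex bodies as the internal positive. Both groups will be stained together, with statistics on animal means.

Testis carries abundant γH2AX without irradiation, chiefly from meiotic breaks, sex bodies and chromatin remodelling in spermatids. That background could overwhelm a whole-tissue measurement, but this readout is restricted to interstitial, 3β-HSD-positive Leydig cells, which are somatic and rarely divide in adults.

If irradiated animals show more foci, the question is whether anything besides the radiation response could create the difference. Signal from neighbouring germ cells is limited by cell identification, optical sectioning and the DAPI boundary. Leydig cells contain autofluorescent lipofuscin, and their bright marker could bleed into another channel, but the autofluorescence check, single-stain controls and sequential acquisition address both. Unequal nuclear sampling is handled by the volume adjustment. Shams account for handling, while joint staining, fixed settings and blind counting guard against batch and observer effects. Analysing animal means prevents hundreds of nuclei from being mistaken for independent replicates.

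If the groups instead look alike, failed staining would be an obvious candidate, but it would show as missing sex bodies in the same sections. Those structures are brighter than individual foci, so they do not prove equal sensitivity, although radiation foci are ordinarily well within reach of confocal imaging in paraformaldehyde-fixed tissue. Poor timing is unlikely because 30 minutes lies near the usual peak. The dose is also suitable, since 1 Gy produces a few tens of double-strand breaks per diploid nucleus, against a low expected background. Some adjacent foci may merge, reducing the count without plausibly erasing the contrast. Counting within the whole DAPI outline also avoids confining the measurement to bright chromocentres and missing foci in the paler chromatin between them.

With an effect of that expected size, six animals per group and 100 nuclei each should be ample. The result will describe the early response of Leydig cells, the population the plan deliberately samples, and the credible routes to a misleading increase or a misleading absence are already covered well enough that further preliminary work would add little.

The experiment can go ahead as written.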